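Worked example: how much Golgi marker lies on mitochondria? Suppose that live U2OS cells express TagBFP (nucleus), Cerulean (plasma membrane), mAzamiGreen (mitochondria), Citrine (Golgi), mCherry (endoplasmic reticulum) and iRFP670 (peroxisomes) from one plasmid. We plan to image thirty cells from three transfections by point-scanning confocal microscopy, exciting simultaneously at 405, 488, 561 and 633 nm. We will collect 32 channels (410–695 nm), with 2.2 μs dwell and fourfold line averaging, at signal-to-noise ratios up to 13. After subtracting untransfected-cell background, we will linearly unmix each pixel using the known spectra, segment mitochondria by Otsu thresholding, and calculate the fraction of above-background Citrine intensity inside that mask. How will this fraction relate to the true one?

The important pairing is mAzamiGreen with Citrine. Both are excited at 488 nm, and their emission peaks, near 505 and 529 nm, overlap heavily. The mask is therefore defined by the very label most easily confused with the one being measured.

A signal-to-noise ratio of 13 corresponds to roughly 170 detected photons at best, if shot noise dominates. With so few, each pixel's spectrum is ragged, and even perfect reference spectra cannot assign the light exactly. A pixel containing only mAzamiGreen will return some Citrine, sometimes positive and sometimes negative. These errors would largely cancel in a signed sum, but counting only above-background intensity keeps the positive ones. Subtracting untransfected-cell background cannot help, because this noise comes from the mitochondrial label itself.

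Is that enough to matter? True Golgi marker on mitochondria should be close to zero, and mitochondria usually cover more pixels than the compact Golgi. Small errors summed over that mask can rival or exceed the real signal. Optical blur near the nucleus adds further apparent overlap, and averaging thirty cells leaves both biases intact.

The measured fraction will overestimate the true one, with a faint mitochondrial pattern appearing in the Citrine image. Measure this false signal by processing cells lacking only Citrine in the same way, and reduce it by collecting more photons, using Poisson-based unmixing, or moving the Golgi marker to a spectrally distant fluorophore.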